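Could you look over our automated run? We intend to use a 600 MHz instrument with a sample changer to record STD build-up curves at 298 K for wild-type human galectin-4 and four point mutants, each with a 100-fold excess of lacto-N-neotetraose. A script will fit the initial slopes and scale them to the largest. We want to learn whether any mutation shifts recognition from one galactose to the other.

Add ordinary proton spectra to the queue, with no relaxation filter: one of free sugar and one of each mixture at your STD ratio, all in one buffer at 298 K and 600 MHz. Overlay them before the script runs.

At 800 MHz, 308 K and 50-fold excess, galectin-4 broadens the internal galactose of the linker-bearing sugar until it gives no STD. Your settings may or may not do the same. If they do, your script will score an unmeasurable signal as no contact, and a mutant that merely broadens less could seem to have switched galactoses.

Judge all five proteins individually. If certain peaks broaden markedly or vanish only with protein, distrust every scaled slope for that protein. You can reasonably describe it qualitatively instead, flagging the broadened protons as probable participants and listing those with clear STD separately. Peaks that were broad in the free sugar stay undetermined.

Let the script compare only the proteins that show no marked selective broadening, and describe the rest without ranking their residues.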